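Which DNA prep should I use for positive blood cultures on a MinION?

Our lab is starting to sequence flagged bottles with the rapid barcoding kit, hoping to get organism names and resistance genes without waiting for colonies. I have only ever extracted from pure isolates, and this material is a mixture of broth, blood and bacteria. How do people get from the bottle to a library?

Put 1–1.5 mL of untreated broth through an inhibitor-removal kit such as QIAamp BiOstic Bacteremia. If A260/230 is below 2.2, clean with 1.8× AMPure XP beads, and pool only what then passes. Filter out human reads on the computer.

Resist stripping out the blood cells first. Incubation has usually made the DNA about two-thirds microbial, so even flawless depletion buys roughly 1.6-fold more data, and it can leave impure extracts that wreck a flow cell. That harm isn't universal, but check your human fraction in a pilot before taking the risk.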